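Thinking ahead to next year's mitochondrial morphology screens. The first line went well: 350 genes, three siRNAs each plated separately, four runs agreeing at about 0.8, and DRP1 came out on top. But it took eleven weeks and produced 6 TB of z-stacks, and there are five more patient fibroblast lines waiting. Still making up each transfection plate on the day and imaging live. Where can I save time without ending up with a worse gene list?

I'd pool each gene's three siRNAs, drop to two runs per line, prepare the plates in one batch, and image fixed cells. That's a sixth of the wells. Third and fourth runs add little at 0.8 agreement. Check first by reanalyzing each pair of your existing runs and seeing how well the top genes hold.

Mix the siRNAs equally at your usual total concentration. Pools can rank genes as reproducibly as averaged singles, probably because each sequence's off-target effects are diluted. That doesn't hold everywhere, so first run a subset both ways in your first line, and keep pools unless singles agree clearly better with another vendor's siRNAs. Confirm top hits with new sequences in separate wells.

Spot the siRNAs for all five lines, plus spares, into plates for reverse transfection, and store them sealed at -20 or -80 °C. On the day, just add diluted lipid and cells. Test a thawed plate with DRP1 and non-targeting controls in each line, since fibroblasts vary in transfectability.

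Fix with prewarmed 4% formaldehyde for 15 minutes at 37 °C and stain for TOM20. Fixation can fragment mitochondria, so compare one plate live and fixed first. Stay live if the control separation shrinks or you need dynamics or membrane potential.

Fibroblasts are flat, so one plane or a three-plane projection may be enough. Rescore your existing stacks with fewer planes and fields, and use the smallest set that preserves the ranking.

I'd keep all 350 genes, since screening only the first line's hits would miss patient-specific effects. Match passage numbers, overlap the lines' schedules, and save third runs for lines whose duplicates disagree.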